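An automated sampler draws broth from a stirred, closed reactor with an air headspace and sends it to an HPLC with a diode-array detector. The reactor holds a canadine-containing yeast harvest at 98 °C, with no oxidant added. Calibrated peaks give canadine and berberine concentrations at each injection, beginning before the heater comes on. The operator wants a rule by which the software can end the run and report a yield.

Making berberine takes four electrons from canadine, yet a molecule leaves the canadine peak at its first chemical change. The two peaks therefore report different events.

Let S and P be molar substrate and product, starting at S0 and P0. The amount consumed is S0 − S, and the amount made is P − P0. Conservation leaves an unaccounted pool:

U = S0 − S − (P − P0).

Rearranging gives P = P0 + S0 − S − U. Even with S near zero, P can keep rising as U falls. A trigger based on canadine would thus stop too early, at considerable cost, since product can roughly quadruple between hours 4 and 36.

The software should instead allow about 36 hours and stop only when berberine readings many hours apart agree within replicate error. It should then report (P − P0)/S0, which excludes berberine already present. This fraction cannot be assumed, as it runs from roughly 0.3 to 0.8 among broths.

That U consists of intermediates is an inference. Check it by seeing whether late berberine gains exceed the canadine lost over the same interval.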